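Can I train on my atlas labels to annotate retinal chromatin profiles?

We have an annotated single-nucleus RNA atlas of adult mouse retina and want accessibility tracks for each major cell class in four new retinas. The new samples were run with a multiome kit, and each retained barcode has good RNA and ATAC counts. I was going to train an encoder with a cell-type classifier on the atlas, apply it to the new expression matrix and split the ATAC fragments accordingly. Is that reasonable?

Yes, go ahead. Training on RNA labels is a concern when those labels must reach unpaired ATAC cells through a joint embedding. In that setting, an added classifier usually brings no benefit and can reduce accuracy, as it tends to with GLUE, possibly by weakening the alignment between assays.

Your barcodes each carry both measurements. The classifier learns from RNA and predicts on RNA, and the chromatin profile inherits its label because it came from the same nucleus. There is no RNA–ATAC alignment to damage.

Use the same genes and normalization for the atlas and the new samples. Train the classifier with cross-entropy, holding out whole animals to check recall for each class. Predict the new nuclei, then confirm that familiar markers appear where they should, such as Rho in rods and Rlbp1 in Müller glia. As with any RNA annotation, look for batch effects and set aside doublets and uncertain calls. Finally, join the labels to the fragments by sample and barcode, pool by class and make depth-normalized tracks.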